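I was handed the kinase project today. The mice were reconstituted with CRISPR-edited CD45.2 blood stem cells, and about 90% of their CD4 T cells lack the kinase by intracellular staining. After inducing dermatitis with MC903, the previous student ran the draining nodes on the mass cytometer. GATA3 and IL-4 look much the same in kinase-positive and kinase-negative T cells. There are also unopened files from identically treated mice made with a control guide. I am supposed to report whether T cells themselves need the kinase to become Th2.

Most people would start by testing edited against unedited cells in each mouse and calling the kinase dispensable if they matched. But Th2 differentiation feeds on IL-4 from the responders. If nine cells in ten cannot contribute, the tenth may never get enough. My unedited cells are in the same position as Cre escapers, and a match could mean that everything failed together.

First I will open the control-guide files. If my kinase-positive cells respond as well as those controls, the simple comparison holds. If they are depressed, it is inconclusive. I should also sort and genotype some from fresh samples, since a positive stain could conceal one disrupted allele or an inactive protein.

If they are depressed, I need mixed chimeras. I will give irradiated CD45.1 hosts equal amounts of edited CD45.2 cells and control-guide CD45.1/CD45.2 cells, with another group receiving only control cells. The competent fraction should be 1 − md. With a mutant share m of 0.5 and a knockout efficiency d of 0.9, that gives 55%, up from 10%. I must allow at least eight weeks before applying MC903.

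For the analysis, I will gate live single CD4+ T cells, discard host cells, and split by donor. Kinase staining will keep unedited cells out of the mutant gate. My main readout will be GATA3+ IL-4+ frequency. The GATA3-high to GATA3-low ratio will tell me about differentiation, and IL-4 within each gate will tell me about output.

Everything depends on the control donor responding well, judged against the control-only group. If it does, I will run a paired test between donors. A persistent mutant deficit means an intrinsic requirement, while two normal responses point to the environment. If both donors are weak, I have no answer and must reduce the edited share.

The IL-4 explanation rests on little evidence and has not been tested directly, so I will describe it only as likely.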